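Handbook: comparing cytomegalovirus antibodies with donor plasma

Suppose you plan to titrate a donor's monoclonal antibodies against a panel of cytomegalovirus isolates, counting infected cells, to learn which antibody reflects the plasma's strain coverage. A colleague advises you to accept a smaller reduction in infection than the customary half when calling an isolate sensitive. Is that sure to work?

With IC50 alone, inhibition that plateaus below 50% is recorded as resistance. Yes, a 20% cutoff recovers plateaus between those levels, provided they clear background. A resulting match to plasma is established for the HIV-1 antibody CAP248-2B in TZM-bl assays, and needs testing for cytomegalovirus.

1. Examine replicate curves first, because the change is meant for inhibition that rises and then levels off low. Extend curves that are still climbing, and keep IC50 for those nearing complete inhibition.
2. If plateaus are low, score every isolate at IC20, the concentration giving 20% fewer infected cells, so that all share one threshold. Add maximum inhibition, IC50 and IC80 to show how much infection remains.
3. Run irrelevant and weakly neutralizing antibodies, because noise can mimic breadth. Distrust calls where the former reaches 20%, and check that the latter remain narrow.
4. Compare calls with plasma ID50s beyond 1:100, and calculate Spearman's correlation between IC20 and reciprocal ID50, because extra positives alone do not show agreement.
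5. Keep antibodies with overlapping calls and a strong negative correlation, and continue searching for other specificities.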